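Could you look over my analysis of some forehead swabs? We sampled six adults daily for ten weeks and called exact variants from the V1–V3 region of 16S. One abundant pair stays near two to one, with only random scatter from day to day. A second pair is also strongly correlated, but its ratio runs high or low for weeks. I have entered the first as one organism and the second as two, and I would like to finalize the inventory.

Classify all four sequences and search for them in whole genomes before keeping either entry, because both could reverse. Your steady pair could be two species occupying the same follicles. Your wandering pair could be gene copies carried in different proportions by strains whose abundances change.

1. Confirm each correlation within a person, using raw counts as well as relative abundances.
2. Assign taxonomy from a curated reference, and align the two members of each pair.
3. BLAST them against genomes of those taxa and their relatives, saving each variant's best full-length hit per genome.
4. Enter one organism when a tightly correlated pair occurs exactly at separate loci in one genome. Check that the reads roughly fit the copy ratio and that neither variant thrives alone.
5. Enter two when they fit different taxa and the cross-matches differ well beyond the variation among copies, typically up to about 1%.
6. For close sequences with no shared genome, report both totals.

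Nobody knows how often these calls are wrong, so confirm essential ones by sequencing isolates from your participants.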